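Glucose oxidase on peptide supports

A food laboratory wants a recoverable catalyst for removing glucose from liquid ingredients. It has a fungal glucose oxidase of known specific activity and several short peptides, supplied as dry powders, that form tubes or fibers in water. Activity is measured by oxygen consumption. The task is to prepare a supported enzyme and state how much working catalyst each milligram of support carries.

Build the support first, remove the unassembled peptide, and add the enzyme last. Growing the support around the enzyme exposes it to free monomers, which can inhibit even when finished structures are harmless. A susceptible enzyme may end up with roughly a tenth of the active loading. Stored powder can partly assemble and so outperform fresh powder, but aging is too erratic to rely on.

The evidence comes from RubisCO and a few related peptides, and the mechanism is unknown. Begin, therefore, by assaying the oxidase alone, with fresh monomer, and with isolated structures at equal peptide concentrations. Examine inconsistent batches by electron microscopy. Assembly with enzyme present remains an option if monomers prove harmless or encapsulation is essential. Otherwise, start from these conditions.

1. Select a peptide charged oppositely to the enzyme, although this does not guarantee success.
2. Dissolve tube-forming dipeptides at 10–20 mM, or fiber formers at 2.5–5 mM, in a buffer the enzyme tolerates. Sonicate briefly and leave for three days at room temperature.
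3. Centrifuge at about 400,000 g for one hour at 4 °C. Discard the supernatant, which carries the residual monomer, and resuspend in fresh buffer.
4. Add a range of enzyme amounts to a fixed quantity of support, such as 0.8 mg/mL. Incubate for 16–20 hours at 4 °C, then pellet and resuspend. For lightly loaded fibers, try 1 mg/mL serum albumin.
5. Divide total pellet activity by that of a matched free-enzyme control to obtain recovery. Calculate active loading as pellet activity / (free-enzyme specific activity × support mass).
6. Measure supernatant protein and activity. Low recovery with neither present suggests inhibition, blocked active sites or precipitation. A pellet after five minutes at 8,000 g points to precipitation.
7. Verify retention after washes with up to 300 mM salt, and repeat with independent peptide batches.

Do not assume that surface binding protects against heat or proteases.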